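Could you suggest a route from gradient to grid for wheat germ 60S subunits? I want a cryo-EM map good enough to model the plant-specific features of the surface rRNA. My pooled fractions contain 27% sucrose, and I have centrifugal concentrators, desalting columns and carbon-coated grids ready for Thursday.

Skip the desalting columns. Stripping out sucrose improves contrast, but free subunits can aggregate and lose the surface order you need, even on carbon.

Add five volumes of buffer containing 9% sucrose to reach 12%, and concentrate to about 2 µM. Immediately before plunging, dilute tenfold with sugar-free buffer, leaving 1.2%.

If surface rRNA is missing, however sharp the core, prepare another batch with more sucrose before calling it flexible. Compare at 6 Å with matched particle counts. Support for these amounts is limited to human subunits, so bracket them for wheat.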